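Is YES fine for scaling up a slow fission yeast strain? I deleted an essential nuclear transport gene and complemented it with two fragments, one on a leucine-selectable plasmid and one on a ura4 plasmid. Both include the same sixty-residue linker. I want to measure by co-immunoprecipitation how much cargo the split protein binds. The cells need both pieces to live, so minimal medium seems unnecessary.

Survival selects for the protein's function, which a rebuilt gene also supplies. Your shared linker could let the fragments recombine, and faster cells making intact protein would push binding towards wild type, possibly after one night in YES.

Use EMM lacking leucine and uracil for every plate and culture, including the last overnight. This probably removes recombinants that shed a plasmid. The evidence comes from one budding yeast strain, and some recombinants could keep both markers. Immunoblot every extract for both fragments beside a full-length control, and discard any showing intact protein.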